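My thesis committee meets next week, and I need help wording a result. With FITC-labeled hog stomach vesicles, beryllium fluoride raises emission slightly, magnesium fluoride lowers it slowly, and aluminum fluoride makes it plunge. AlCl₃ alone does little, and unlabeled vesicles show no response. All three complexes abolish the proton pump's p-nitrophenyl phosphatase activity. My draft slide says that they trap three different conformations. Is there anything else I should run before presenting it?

Withdraw the claim of a separate aluminum conformation. That complex can quench FITC nonspecifically, by much more than the pump's own signal. Your AlCl₃ control contained no fluoride complex and your unlabeled vesicles contained no dye, so neither could warn you. Lost activity shows that the inhibitor binds, but does not explain the lost light.

The run you need is authentic E2P. Add 5 mM MgCl₂ and 5 mM phosphate to labeled vesicles in potassium-free buffer at pH 7.0 and 37 °C. Calculate 100 × (plateau − baseline)/baseline, allowing for dilution and drift, and show it beside beryllium and magnesium fluoride. Expect phosphate and beryllium to raise emission by somewhat under a tenth, and magnesium fluoride to lower it about as much.

If time allows, add each full mixture to free dye and denatured labeled vesicles while watching pH. A response there demonstrates interference, though a direct reaction with the dye remains unproven. Do not use it as a subtraction blank. Propose radiolabeled antagonist binding or structural analysis for the aluminum state.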